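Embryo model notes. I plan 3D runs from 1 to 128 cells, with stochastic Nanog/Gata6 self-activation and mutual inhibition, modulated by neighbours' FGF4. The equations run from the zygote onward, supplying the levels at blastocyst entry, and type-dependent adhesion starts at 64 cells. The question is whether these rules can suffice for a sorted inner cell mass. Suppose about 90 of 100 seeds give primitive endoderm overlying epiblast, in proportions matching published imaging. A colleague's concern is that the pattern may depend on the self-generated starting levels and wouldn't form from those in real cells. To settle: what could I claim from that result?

I could claim that these rules are sufficient, in the model, to produce a sorted inner cell mass with realistic proportions in about 90% of runs.

Could the self-generated starting levels undermine that? They would if I had hand-picked levels at blastocyst entry that already encoded the pattern, or if I were claiming to predict development from measured cell states. Here the equations run from the zygote, so the entry levels are themselves products of the rules being tested. Different seeds give different stochastic histories, and most still reach primitive endoderm overlying epiblast. Even if another set of entry levels failed to sort, these runs would still demonstrate that the rules can do it. My colleague's question concerns how closely real embryos follow this route, which is a separate claim from sufficiency.

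I will report the parameters, zygotic conditions and success rate, and write: "Stochastic Nanog/Gata6 regulation, neighbour FGF4 signalling and differential adhesion suffice to generate a sorted inner cell mass in simulations starting from one cell."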